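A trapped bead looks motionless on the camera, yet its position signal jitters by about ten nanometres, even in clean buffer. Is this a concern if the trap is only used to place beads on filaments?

No, that is normal Brownian motion, and it won't interfere with placing beads. Water molecules keep kicking the bead however clean the buffer is, and the trap only limits how far it wanders. At room temperature, 10 nm of root mean square motion corresponds to a stiffness of about 0.04 pN/nm, which is a perfectly ordinary trap.

The bead looks still on the camera because 10 nm is typically only about a tenth of a pixel, and each exposure averages over much of the motion. The position detector is fast and sensitive enough to see it. For a bead around a micron across, the jitter is just one percent of its diameter, probably less than your error in aiming at the filament.

Carry on with your current settings. Bring the bead gently into contact, hold it for a few seconds, then shutter the trap to see whether it stays attached. There is no need to turn up the laser to quieten the signal, since the lowest power that carries beads reliably also minimises photodamage.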